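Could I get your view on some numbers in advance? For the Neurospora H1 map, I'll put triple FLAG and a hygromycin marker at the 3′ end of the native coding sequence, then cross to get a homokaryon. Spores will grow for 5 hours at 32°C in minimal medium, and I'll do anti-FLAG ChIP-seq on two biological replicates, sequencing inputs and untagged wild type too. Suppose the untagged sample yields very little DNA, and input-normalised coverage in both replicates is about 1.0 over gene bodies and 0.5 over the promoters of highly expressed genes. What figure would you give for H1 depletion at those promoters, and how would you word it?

Let's follow an H1 molecule through this. It is made from its own promoter, and in a homokaryon it has no untagged competitor. It binds and leaves nucleosomes repeatedly, using its globular domain and basic tail, and now carries a short acidic tag. Could that distort the map? It might weaken binding somewhat, but a uniform loss largely cancels when we compare regions. To create this pattern, the tag would have to exclude H1 selectively from active promoters. That is unlikely, and those promoters are already where we expect little H1. The untagged sample doesn't test tag function, but its low yield does indicate that the recovered DNA depends on tagged H1.

Now we take the cell's view. After five hours in warm medium, a conidium is germinating and actively transcribing, so we are mapping germlings. Provided we fix promptly, without a long wait in buffer, there is little opportunity for that state to change. Expression rankings from older mycelium would misclassify some genes, but many strongly expressed housekeeping genes are shared, and misclassification would tend to blur the dip.

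At an active promoter, H1 also finds fewer nucleosomes to bind. That could explain much of the dip, and input normalisation doesn't correct for nucleosome occupancy. It leaves depletion per unit of DNA intact, but we would need a core histone ChIP to claim less H1 per nucleosome.

So we divide 0.5 by 1.0 and report about twofold depletion, or 50% lower signal, equivalent to a log2 ratio of −1. I would write: "In conidia germinated for five hours, input-normalised H1-3×FLAG ChIP-seq signal at promoters of highly expressed genes was approximately 50% lower than over gene bodies in both biological replicates." We should state the promoter window and expression cutoff, and present this as relative occupancy.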